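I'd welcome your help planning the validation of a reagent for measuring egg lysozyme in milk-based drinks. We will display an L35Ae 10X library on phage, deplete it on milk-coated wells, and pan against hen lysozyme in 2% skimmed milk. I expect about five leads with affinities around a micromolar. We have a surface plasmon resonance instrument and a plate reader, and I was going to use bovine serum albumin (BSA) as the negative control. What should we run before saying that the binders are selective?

Above all, add bovine α-lactalbumin, lysozyme's homologue in milk. Lysozyme binders on this scaffold can bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme, even after depletion against milk and panning in it. With BSA alone, they look selective. Why they survive selection is unknown, and the calcium-loaded protein in your drinks might behave differently, so you need to test that form.

1. Obtain purified α-lactalbumin and record its calcium state. Match the preparation and buffer to your drinks as closely as you can, bearing in mind any heat treatment.
2. Immobilise lysozyme, α-lactalbumin and BSA on separate surfaces, and flow every lead over them at 0.078–10 µM. Do this even if milk-only ELISA wells are nearly blank, since background is not an established predictor of cross-reactivity.
3. Run unselected L35Ae 10X over the same panel at up to 10 µM. This shows whether any binding was inherited from the scaffold.
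4. Compare the lysozyme and α-lactalbumin affinities for each clone. One may bind both equally while another clearly prefers lysozyme, so no lead can stand in for the rest.
5. Because your claim depends on selectivity, run a competition ELISA on lysozyme-coated wells with a blocker free of α-lactalbumin. Pre-incubate a subsaturating amount of binder with buffer, soluble lysozyme, BSA or native α-lactalbumin titrated to about 100 µM.
6. Read each signal against the buffer control. If α-lactalbumin competes and BSA does not, cross-reactivity is confirmed. If only lysozyme competes, selectivity is supported. If even lysozyme fails, suspect binding to plastic or adsorbed protein.

These tests reveal cross-reactivity without removing it. Keep the clones that discriminate well enough against α-lactalbumin as it occurs in your drinks. If none does, first try another blocker with counter-selection on purified α-lactalbumin, and repeat the measurements before building the assay.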